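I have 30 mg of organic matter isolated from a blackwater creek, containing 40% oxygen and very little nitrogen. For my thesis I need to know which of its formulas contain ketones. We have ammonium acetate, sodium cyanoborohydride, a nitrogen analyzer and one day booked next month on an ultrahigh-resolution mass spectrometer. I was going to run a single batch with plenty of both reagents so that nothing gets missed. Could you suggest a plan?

The nitrogen signal from aminated organic matter is strongest at a middling reagent dose and weakens on either side. With five times too much, expect something like half the signal, nearly as poor as with five times too little. One heavily dosed batch could thus make your creek look short of ketones without giving you any warning. Support for this is still narrow, and it is unclear which reagent is responsible, so spend your material on a dose series.

Weigh out twelve 2 mg portions. Each holds 2 × 0.40 / 16 = 0.05 mmol of oxygen. Give three of them 10 equivalents of ammonium acetate (38.5 mg) and 2 of cyanoborohydride (6.3 mg). Give three a fifth of that, three five times that, and three nothing.

Run each in 1 mL of anhydrous methanol under argon, leaving out sieves and letting the acetate act for half an hour before the hydride goes in. After 48 hours of stirring at room temperature, dry them down. Move to a fume hood before redissolving at pH 2, since acid can release hydrogen cyanide, and finish with solid-phase extraction.

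Analyze the extracts for nitrogen and acquire negative-mode spectra. Your working dose is the one that tops both extracted nitrogen and the intensity share of nitrogen-containing formulas. Verify that roughly nine in ten new formulas contain nitrogen.

Next, pair precursors with peaks one, two or three steps of 1.0316 Da higher. Keep pairs whose product-to-precursor ratio beats the control's by a set factor, tightening it until controls compared with each other give fewer than 1% of the treated hits. Around 1.5–1.8 may suffice.

Should conversion disappoint, extend the winning dose to seven days, at the price of some carbon. You need nitrogen-15 only for NMR confirmation. In your thesis, call the abundance an approximate minimum and note that aldehydes also respond.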